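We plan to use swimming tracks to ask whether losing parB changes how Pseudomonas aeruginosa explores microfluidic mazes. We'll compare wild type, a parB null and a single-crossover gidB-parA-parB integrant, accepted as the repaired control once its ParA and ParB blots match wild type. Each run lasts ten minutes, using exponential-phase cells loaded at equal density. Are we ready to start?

Most people would worry about the mutant's slower growth, but ten-minute runs at equal density leave it little room to matter.

I'd look instead at how the control qualifies, since it passes a test much gentler than its eventual job. Such tests let failures through. A simulated urea crystal can have convincing dimensions after energy minimization and still collapse when run at room temperature.

Your blot is the gentle test, and swimming is the job. If the integrant navigates like the null, you could discard a real effect of parB as a quirk of the strain.

Normal-looking ParA and ParB don't predict rescue in this mutant. An integrant can remain defective in motility and even chromosome segregation, though the evidence is limited and the reason unknown. Before starting, make a control with the native locus restored. Counterselect with sacB for the second crossover, and establish by PCR and sequencing that the vector, duplication and mutation are absent. Check swimming directly, count at least 5,000 cells for chromosome loss, and run that revertant through the mazes beside your other three strains.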